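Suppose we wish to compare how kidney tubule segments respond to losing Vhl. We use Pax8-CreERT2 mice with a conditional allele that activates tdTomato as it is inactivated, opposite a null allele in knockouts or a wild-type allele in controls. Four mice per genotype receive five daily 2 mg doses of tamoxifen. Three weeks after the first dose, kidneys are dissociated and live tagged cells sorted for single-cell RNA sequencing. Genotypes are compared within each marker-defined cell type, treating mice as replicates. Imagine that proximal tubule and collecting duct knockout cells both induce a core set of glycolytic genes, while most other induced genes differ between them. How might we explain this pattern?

The likeliest explanation is that Vhl loss stabilises HIF in both segments, while each cell's identity determines most of the genes that HIF can activate.

Without VHL, HIF-α subunits escape oxygen-dependent degradation. Glycolytic genes such as Pgk1 and Ldha have HIF-binding sites that are accessible in most cell types, giving a common core. Many other targets depend on enhancers opened by lineage factors, such as HNF4A in proximal tubule or GATA3 in collecting duct. Differences in HIF-1α and HIF-2α activity may contribute, and three weeks allows secondary responses to develop, so some induced genes will be indirect targets.

Could tamoxifen or dissociation stress create the pattern? Segments may respond differently to both, but each is compared with the same cell type from identically treated controls, so those effects largely cancel. Tagging also selects recombined cells in both genotypes, and the shared glycolytic response indicates functional Vhl loss in each segment. We can reasonably read the result as one pathway acting on different cell-specific regulatory programmes.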